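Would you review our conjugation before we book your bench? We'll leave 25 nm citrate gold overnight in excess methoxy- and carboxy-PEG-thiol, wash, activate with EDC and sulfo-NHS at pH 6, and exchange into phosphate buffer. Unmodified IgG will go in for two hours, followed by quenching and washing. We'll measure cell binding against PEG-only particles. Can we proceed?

Protein and a strong surface binder appear in the same recipe, which matters if they must contend for the same sites, since the weaker can be driven off. Antibody simply adsorbed on gold can vanish from detection after overnight PEG-thiol treatment, probably in this way, whereas about half persists with a sulfur-ended linker. That loss is inconsistent between labs and needs checking in adsorption protocols.

It requires antibody resting on the metal while free thiol is present. Your free thiol is washed out before the IgG arrives, and the IgG forms amide bonds to PEG already anchored on the gold. It needs no metal sites of its own.

Go ahead and book. Make the EDC fresh, add the antibody promptly after activation, and run your binding comparison as written.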